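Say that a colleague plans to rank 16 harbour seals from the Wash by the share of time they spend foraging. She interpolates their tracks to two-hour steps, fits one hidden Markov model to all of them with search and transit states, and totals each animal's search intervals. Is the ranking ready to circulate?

It needs one comparison first. Her model counts some slow, winding movement as transit. Adding a second search state raises individual totals by anything from nearly zero to over 40%, which could reorder the seals. She should also fit a pooled model with focused search, broad search and transit, treat both search states as putative foraging, and map the relabelled intervals. If the ranking holds, two states suffice. If it shifts, she should report focused and broad search separately where the relabelled track is slow and winding, and otherwise circulate both budgets.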